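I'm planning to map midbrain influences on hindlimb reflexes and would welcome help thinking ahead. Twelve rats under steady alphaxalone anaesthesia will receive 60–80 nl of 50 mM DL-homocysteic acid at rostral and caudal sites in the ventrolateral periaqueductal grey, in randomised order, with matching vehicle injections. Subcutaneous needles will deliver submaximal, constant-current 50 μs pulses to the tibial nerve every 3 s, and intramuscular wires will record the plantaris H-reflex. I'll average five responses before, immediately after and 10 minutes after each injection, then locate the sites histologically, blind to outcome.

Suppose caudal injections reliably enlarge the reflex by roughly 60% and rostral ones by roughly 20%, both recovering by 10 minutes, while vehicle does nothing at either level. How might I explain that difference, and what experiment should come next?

H-reflex testing was developed in still, cooperative humans and relies on each pulse recruiting the same afferents. In a small rat limb, slight needle movement could change recruitment enough to mimic facilitation. However, anaesthesia limits movement, and constant current compensates for impedance changes. An artefact would also have to enlarge responses consistently, follow injection level despite randomisation, spare vehicle trials and reverse within ten minutes. Drift would not do that. Drug-evoked limb movement could, but is less likely, and a stable small M-wave in the same sweeps would argue strongly against it.

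The method also relies on steady activation history. Pulses every 3 s leave some post-activation depression, but this applies at both levels and cannot itself create the difference.

Spread matters more to interpretation. A 60–80 nl injection can act over roughly several hundred micrometres, so the rostral effect could partly reflect diffusion caudally if sites are close. That would blur a regional difference rather than create one.

The likeliest explanation is that caudal ventrolateral periaqueductal grey more strongly engages descending pathways that facilitate the reflex, through greater motoneurone excitability or reduced presynaptic inhibition of Ia afferents. The next experiment should repeat graded injections at both levels before, during and after reversible inactivation of a candidate relay, starting with the ventromedial medulla, while monitoring M-waves and matching baseline reflex size. Loss of both effects would support a shared pathway driven more strongly from caudal sites, whereas selective loss would suggest separate routes.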